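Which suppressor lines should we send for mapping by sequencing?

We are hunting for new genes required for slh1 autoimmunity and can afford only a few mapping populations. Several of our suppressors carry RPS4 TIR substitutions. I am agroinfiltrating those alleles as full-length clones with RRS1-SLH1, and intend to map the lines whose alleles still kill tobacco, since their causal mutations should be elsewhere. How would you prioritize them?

Test every substitution in the isolated TIR fragment before choosing any line for mapping. A damaged RPS4 can still kill when overexpressed with its partner, so you could spend your budget rediscovering RPS4.

Express residues 1–250 fused to GFP, without partner or effector, in Nicotiana tabacum. Compare with the wild-type fragment and GFP on the same leaf about three days later. Finish your full-length tests, including a separate RRS1 plus AvrRps4 treatment, and blot both formats before collapse.

A repeatable drop in death in either format, at normal protein levels, marks an impaired allele. Move those lines down your queue, even when the whole receptor works. Prioritize lines active in both.

Evidence on fragment-only failures is sparse, and some might be harmless in Arabidopsis, so cross those lines and your favorites to rrs1 and rrs1 rps4 knockouts. If progeny are stunted with active defenses in the first cross but healthy in the second, RPS4 explains the suppression and you can skip mapping that line.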